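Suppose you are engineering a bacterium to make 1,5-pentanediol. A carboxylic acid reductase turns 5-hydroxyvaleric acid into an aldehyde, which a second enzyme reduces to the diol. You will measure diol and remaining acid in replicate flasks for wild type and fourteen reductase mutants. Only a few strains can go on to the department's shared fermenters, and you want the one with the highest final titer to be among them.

**1. Why is it risky to advance only the mutants that consume acid fastest?**

A slower enzyme can make a better production strain. In Corynebacterium glutamicum making this diol, the M296E variant of the reductase MAP1040 has about a tenth of wild-type catalytic efficiency. It gives an ordinary flask titer and leaves acid behind. In batch fermentation, however, it leaves none, and reaches roughly 1.5 times the wild-type titer at twice the cell density. The gain probably comes from reduced buildup of toxic aldehyde.

**2. How do you find out whether your strain benefits from less activity?**

First identify a slow mutant that maintains flask titer. Follow NADPH oxidation at 340 nm and 30 °C in 1 mL of 100 mM HEPES (pH 7.5), 10 mM MgCl2, 0.5 mM ATP and 0.1 mM NADPH. Use 50–100 µg purified enzyme and 5–200 mM 5-hydroxyvaleric acid, fit the initial rates, and compare kcat/Km.

Then do the experiment that decides the matter. Run duplicate batch fermentations of wild type, wild type on a weaker promoter, and the slow mutant. Sample over time for diol, acid, biomass and chemically trapped aldehyde. If both low-activity strains outproduce wild type, you have grounds to turn activity down.

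**3. How should the result govern the remaining runs?**

If lower activity wins, a shortlist spanning several activity levels may uncover a better producer. Draw it from mutants whose flask titers lie within the scatter of wild type, include a slow one, and do not count leftover acid against them.

Confirm the batch winner in fed-batch. With YqhD as the aldehyde reductase, M296E loses part of its lead during feeding, and the culture stalls and accumulates acid. Replacing YqhD with GOX1801 clears that acid and roughly doubles fed-batch titer.

If neither low-activity strain beats wild type, keep the faster enzyme and investigate the downstream step.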